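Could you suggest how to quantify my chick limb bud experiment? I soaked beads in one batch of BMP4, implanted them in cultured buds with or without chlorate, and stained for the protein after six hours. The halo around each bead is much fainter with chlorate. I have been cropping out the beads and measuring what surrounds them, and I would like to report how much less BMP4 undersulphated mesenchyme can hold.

A halo reflects both what the bead supplies and what the tissue does with it. Altered tissue can deplete a bead, so equal soaking does not guarantee equal supply. In your uncropped, unsaturated images, measure a thin band just inside each bead's edge, subtract blank-bead background, and compare groups. Repeat with buds fixed in parallel at one, two and four hours, since the timing for BMP4 needs checking. Compare halos only at times when bead signals match. Dividing by final bead brightness ignores earlier output, and a depleted endpoint alone cannot separate supply from retention.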